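In human umbilical vein endothelial cells stimulated with the phorbol ester PMA, disrupting actin with cytochalasin E while antibody against von Willebrand factor (VWF) is in the medium raises the share of fused Weibel-Palade bodies touching another granule from about a tenth to roughly half. Cytochalasin E alone does not increase these contacts, and antibody alone increases them only slightly. Such contacts in electron micrographs are scored as cumulative fusion, in which granules fuse with one that has already opened. If you treat antibody present during stimulation as a passive label, you will credit the drug with an effect that needs both.

It is also tempting to reason that granules left open longer simply collect more partners. However, with cytochalasin E alone, fused granules reportedly can persist for over five minutes, yet contacts do not increase. Persistence alone is therefore not enough.

Each agent hinders VWF release on its own, and antibody alone prevents VWF strings from forming. The likely explanation for the extra contacts is that together they trap enough VWF to stall clathrin-mediated membrane retrieval. Coated buds become much more common on fused granules, and blocking endocytosis increases granule merging in living cells. The stall itself is unproven, and strongly retained cargo could instead keep granules recognisable for longer, so that snapshots catch more contacts and buds.

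Either way, leave anti-VWF antibody out during stimulation by default. Fix the cells, label external VWF with antibody and 10 nm gold, and score serial sections. This removes the antibody-dependent increase, although it still measures contact rather than fusion and may miss emptied granules.

If you already have an increase obtained with antibody present, repeat treatment and vehicle with and without antibody during stimulation. Label all four groups after fixation and score them blind in at least three independent experiments. Workable conditions are 1 µM cytochalasin E, added 15 minutes beforehand and kept present during 10 minutes of 100 ng/ml PMA, with or without 1:500 antibody. If the increase needs antibody, report it as antibody-dependent and use the antibody-free estimate. If it survives without antibody, confirm merging by live imaging.

Medium at pH 5.5, which also retains VWF, produces a similar rise without an actin drug, so keep pH matched between groups. The antibody interaction is unproven for other drugs, antibodies, stimuli and endothelial cell types, but allow for it there too. Attribute an increase to your treatment alone only when it holds without antibody during stimulation.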